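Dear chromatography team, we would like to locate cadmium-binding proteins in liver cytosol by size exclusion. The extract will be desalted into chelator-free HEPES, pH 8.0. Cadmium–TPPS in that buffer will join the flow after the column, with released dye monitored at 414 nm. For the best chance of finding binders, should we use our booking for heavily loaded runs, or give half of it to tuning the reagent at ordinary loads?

Dear colleague,

Stray EDTA producing false peaks is the usual concern, but your desalting step takes care of that. I am more interested in the fact that your indicator will be surrounded by sample material just when it has to report. Constituents of a sample can suppress a detection reaction, so a bigger load sometimes gives a smaller response. Veterinary laboratories meet this with sheep nasal swabs, whose extracts inhibit PCR so strongly that dilution uncovers extra carriers of a respiratory bacterium.

Your suppressor is the eluting protein, and heavier loading would probably make you overlook more binders. Please take the second option. Proteins can bind TPPS after it loses cadmium and move its absorbance back toward the complex's 432 nm band, so the 414 nm trace may stay flat as a real binder passes.

SDS suppresses that interaction. We will prepare 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0, adding 0.1% SDS once the complex forms. The column itself will run without detergent. Because merging the streams dilutes the SDS, we will use the tuning time to check dye recovery with protein present, and complex stability, at your flow ratio.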